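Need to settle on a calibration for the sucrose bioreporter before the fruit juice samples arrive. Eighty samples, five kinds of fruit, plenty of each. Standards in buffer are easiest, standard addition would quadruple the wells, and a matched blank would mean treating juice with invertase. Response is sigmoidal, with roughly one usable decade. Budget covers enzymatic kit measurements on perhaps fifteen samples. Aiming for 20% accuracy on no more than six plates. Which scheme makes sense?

I would use standards in buffer, dilute the juice heavily, and check the result with spikes and the kit. Juices commonly contain tens of millimolar sucrose or more, so a reporter working in the micromolar range needs a hundredfold to thousandfold dilution, which removes most interference from acid and colour. Dilution does not change the ratio of glucose and fructose to sucrose, so that is the main thing to test.

Use the first plate as a pilot. Run a clarified pool of each fruit at four fivefold dilutions, with and without a midrange sucrose spike, in duplicate. That takes 80 wells and leaves 16 for seven standards and a blank in duplicate. Put five standards within the usable decade and one towards each plateau, and fit a four-parameter logistic. Accept buffer calibration for a fruit if recovery is about 85 to 115% and any dilutions within range agree.

Then run four plates of twenty samples, each at two dilutions threefold apart in duplicate, with the same standards on every plate. Mix the fruits across plates, keep cell density and reading time fixed, and use only readings on the steep part of the curve. The sixth plate is for repeats.

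Spend the kit on three samples per fruit, covering low, middle and high readings, and look for agreement within 20%. Many kits measure sucrose by glucose difference, so they are least reliable in juices such as grape, with much glucose and little sucrose.

If a fruit fails the pilot, make its standards in pooled juice treated with invertase, at the same dilution as the samples. Heat inactivate the enzyme thoroughly first, or it will destroy your standards, and remember that digestion adds glucose and fructose. Keep standard addition for the odd troublesome sample, since its usual linear extrapolation is unreliable with a sigmoidal response. Freeze aliquots as the juices arrive, because native invertase and acid both break down sucrose.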